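Two Cas9 nicks, one on each side of a repeated yeast gene, can add copies of it. Yet two strong nicks can add fewer than a strong one paired with a weaker one, possibly because simultaneous breaks spoil repair.

Bacteria that deliver an editing plasmid by mating can also be overused. When the plasmid lacks the gene that limits repeat mating, surplus donors engage recipients again and again, killing some and lowering the number edited.

The mechanisms differ, but both yields peak before the push does.

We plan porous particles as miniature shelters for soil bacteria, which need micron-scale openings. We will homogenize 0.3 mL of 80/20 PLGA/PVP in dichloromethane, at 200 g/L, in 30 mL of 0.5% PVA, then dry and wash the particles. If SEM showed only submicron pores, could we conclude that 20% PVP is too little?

Notice that one step, solvent removal, runs only at a forceful setting, where a poor yield may reflect overdriving.

| Case | Strong push | What suffers |
|---|---|---|
| Yeast | Two strong nicks | Copies gained |
| Mating | Surplus donors | Edited cells |
| Particles | A bath able to dissolve all the solvent | Pore size |

Blaming the PVP fraction would therefore discard a workable blend. Rapid hardening probably fixes its domains while they are tiny.

This blend gives submicron pores at the planned 1% oil to water, but micron-scale pores at 2–2.5%, above the bath's estimated saturation of 1–1.5%. From 3%, pores are small or absent, so fine pores can signal an error in either direction. Compare 0.45, 0.6, 0.75 and 0.9 mL per bath before changing the blend.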